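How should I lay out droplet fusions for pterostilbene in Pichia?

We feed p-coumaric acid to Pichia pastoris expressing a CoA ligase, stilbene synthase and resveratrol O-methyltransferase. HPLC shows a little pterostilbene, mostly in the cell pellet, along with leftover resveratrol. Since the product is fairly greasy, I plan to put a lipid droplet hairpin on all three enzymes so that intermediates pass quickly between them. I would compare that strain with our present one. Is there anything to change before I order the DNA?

Best answer: Order constructs that let you anchor each enzyme by itself. Room on a droplet is limited, and fusions seem to crowd one another off it. Even two individually useful ones can together lose half or more of what the better one delivers. Your proposed comparison would miss that, and a poor result would not tell you whether crowding or a damaged enzyme was responsible.

Start with whichever enzyme has the most oil-loving substrate. That is probably your methyltransferase, since the earlier enzymes use charged substrates. You can check by subtracting each substrate's solvation free energy in water from that in triacylglycerol, with a correction for ionization at cytosolic pH. More negative is more promising, but there is no established cutoff.

Make that fusion in two orientations, toward the cytosol and toward the oil. To do so, drop one arm of the hairpin, keeping the proline-containing, positively charged hinge needed for targeting. Fuse to an end the enzyme can tolerate. The inward version may fail here because the methyl donor is water-soluble.

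Your other two strains should be the present producer and one with only the ligase anchored, facing the cytosol. Stilbene synthase can wait. If you cannot make oriented anchors, use your existing hairpin on one enzyme at a time.

Look for colocalization with a droplet stain. Then lyse gently, add proteinase K and blot, expecting outward cargo to be digested and inward cargo to survive.

Build a double only if both singles improve titer. Grow it with the parent and the best single, and keep it only if it beats that single. Compare protein levels too. Fainter bands in the double suggest competition, more so if expanding the droplets with oleic acid partly rescues titer.

Do run that comparison, because this advice comes from few pathways, and not every lab finds that co-anchoring hurts.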